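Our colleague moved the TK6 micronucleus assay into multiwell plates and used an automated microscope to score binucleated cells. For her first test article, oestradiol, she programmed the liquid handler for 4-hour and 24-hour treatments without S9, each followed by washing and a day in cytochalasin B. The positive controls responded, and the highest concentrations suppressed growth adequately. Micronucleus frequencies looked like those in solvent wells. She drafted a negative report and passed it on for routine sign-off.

The report should wait for a plate exposed for 48 hours. Oestradiol can leave micronucleus counts unchanged after one day at cytotoxic concentrations and still raise them after two. Her recovery day added no contact with the compound, and a microscope cannot detect micronuclei that have not formed. One possible reason is that delayed cells must reach mitosis while oestradiol is still there.

She should seed three plates at 100,000 cells/mL a day ahead, with controls on each, and treat them for 4, 23 and 48 hours. Each plate is then washed and given cytochalasin B at 4.5 µg/mL for recovery only. Fixation follows 23 hours later, at hours 27, 46 and 71. Solvent wells on the last plate can overgrow, so she must keep them under one million cells/mL and note every dilution.

Toxicity should come from companion wells without cytochalasin B. She should calculate doublings as log2(final count/initial count), allowing for dilution, and express treated doublings as a percentage of control doublings. Each plate's highest concentration should bring this near 50%. A tight series reaching about 75 µM is a sensible start for both longer treatments, since oestradiol's second day adds little toxicity.

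A positive call needs a significant increase that follows concentration and exceeds historical control limits at acceptable toxicity, preferably in three independent runs. An increase on the 48-hour plate alone qualifies and should be reported with its duration. A negative call without activation needs all three schedules to be valid and negative. She should check that outcome against p21 or cell cycle samples taken at washout. Strong arrest would call the timing into question without proving genotoxicity.

The evidence for 48 hours is narrow, and it may not be the best duration. Any regulatory report must explain why treatment exceeded the standard 1.5–2 cell cycles.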